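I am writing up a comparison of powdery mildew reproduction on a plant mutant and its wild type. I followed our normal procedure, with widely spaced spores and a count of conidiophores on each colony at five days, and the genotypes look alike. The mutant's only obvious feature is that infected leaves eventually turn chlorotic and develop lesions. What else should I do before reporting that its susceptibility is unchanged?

Add a dense inoculation with a later harvest before making that claim. So far you have shown only that early growth is similar. Spore density can govern how soon and how extensively the host tissue dies, and a fungus that feeds on living cells may grow normally until then.

1. Inoculate both genotypes side by side at roughly 100 conidia/mm², measuring the dose on agar-coated coverslips.
2. Harvest at seven days, or about three days after lesions begin if your timing differs. Stain leaves from ten or more plants per genotype with trypan blue.
3. Score five random fields of about 0.16 mm² on each leaf, never rejecting necrotic or vacant ones. Report mature conidiophores per mm², because colonies will overlap.
4. Maintain a parallel set at 1 conidium/mm² for early growth, plus uninoculated controls, and repeat everything independently.

Reduced late sporulation following normal early growth would suggest late-acting resistance, without proving that necrosis causes it. Evidence separating dose from timing is limited. You can distinguish them by scoring 1, 20 and 100 conidia/mm² by area on both days.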